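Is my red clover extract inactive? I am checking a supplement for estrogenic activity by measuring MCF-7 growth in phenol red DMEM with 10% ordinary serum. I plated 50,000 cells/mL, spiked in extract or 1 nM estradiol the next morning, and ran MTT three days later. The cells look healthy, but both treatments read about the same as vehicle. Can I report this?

Best answer: Flat plates like this can arise because the cells release factors into standing medium that drive growth and blunt their response to estradiol. Your positive control failed, so you cannot judge the extract yet, and you haven't shown that serum estrogen saturates the receptor.

Replate near 10,000 cells/mL. After overnight attachment, remove all the medium and add fresh, warm medium containing the final treatment. Repeat every 24 hours, including in solvent-matched controls. Extra doses or top-ups leave those factors behind. The benefit varies between stocks, so confirm that estradiol works before interpreting the extract.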